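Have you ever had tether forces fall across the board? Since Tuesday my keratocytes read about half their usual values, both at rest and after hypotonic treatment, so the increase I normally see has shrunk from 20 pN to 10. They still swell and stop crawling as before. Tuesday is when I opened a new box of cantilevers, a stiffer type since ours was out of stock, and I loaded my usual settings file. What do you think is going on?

Your settings file is almost certainly applying the old spring constant to the stiffer cantilevers. A lever twice as stiff bends half as far, so every force reads half, including your 20 pN increase. The normal swelling and stalling suggest the cells are fine.

Compare the file's value with the new box, then measure deflection sensitivity on bare glass in medium and run a thermal tune. Do both for every cantilever, since nominal values are rough.

You can rescue this week's data by multiplying by the true spring constant over the stored one, and likewise for sensitivity if that was carried over. Keep the used levers so you can calibrate them. If forces remain low, check that pulling speed is unchanged and borrow a soft lever for comparison.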